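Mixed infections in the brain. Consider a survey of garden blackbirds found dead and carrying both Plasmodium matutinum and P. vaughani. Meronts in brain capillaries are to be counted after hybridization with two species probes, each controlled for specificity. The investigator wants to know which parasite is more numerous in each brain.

Even specific probes can jointly label fewer meronts than a genus probe in these birds, so dividing by their sum can mislead. The reason is unresolved.

For each brain, flank the two species sections with genus sections and count matching regions. Compare species counts A and B with the genus mean G. If their sum consistently falls short beyond genus-section variation, report 1 − (A + B)/G as unassigned and the first species' share as A/G to 1 − B/G.

This starting approach assumes near-complete genus detection and is not proven in tissue. Assign predominance only when a lower bound clearly exceeds half.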